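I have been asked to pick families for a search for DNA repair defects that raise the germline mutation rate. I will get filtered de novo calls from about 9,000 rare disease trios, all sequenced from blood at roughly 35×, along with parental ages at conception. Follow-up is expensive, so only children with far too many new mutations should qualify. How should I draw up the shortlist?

Most people would take the largest age-adjusted counts and start reading the parents' repair genes. In data like mine, I should expect roughly half of those extremes to be false. When most of a parent's blood cells lose the transmitted allele across a region, the child's inherited variants there look new, and hundreds pass standard filters. I would be searching for a repair defect to explain ordinary inheritance.

I'll regress counts on both parental ages with a negative binomial model and identity link. For N trios, I'll flag high studentized residuals at P < 0.05/N, using a t distribution with N − 3 degrees of freedom.

Then I'll plot each outlier's calls by position. Within any cluster, I'll look for a drop in one parent's ratio of heterozygous to homozygous genotypes, with faint alternate reads at the called sites. Such calls are probably inherited, so that trio goes. So does any trio whose reads prove poor.

Those trios distort the model and can hide a few real outliers. I'll refit without them and shortlist the outliers from the new fit that pass the same checks.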